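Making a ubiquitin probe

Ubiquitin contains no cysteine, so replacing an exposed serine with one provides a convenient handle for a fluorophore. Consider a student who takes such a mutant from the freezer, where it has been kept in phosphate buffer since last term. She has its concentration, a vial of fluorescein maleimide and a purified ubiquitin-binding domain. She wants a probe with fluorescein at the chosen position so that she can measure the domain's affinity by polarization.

Her first task is to see whether the thiol is available. Exposed cysteines can pair into disulfide dimers during storage, and TCEP sometimes fails to separate them. How often this happens is unknown, so each mutant needs testing.

She should run untreated protein on a nonreducing SDS gel beside a sample given 10 mM DTT for 30 minutes at room temperature, adjusting the treatment until the band at double the mass disappears. She then reduces the batch accordingly, desalts it thoroughly to remove DTT, which consumes maleimide, and immediately adds fivefold excess dye. After two hours at room temperature near pH 7.4, she removes free dye. There should be about one fluorophore per protein, and almost none on wild type treated alongside.

Rescuing a weak reaction overnight is a mistake, because maleimides slowly attack amines. Ubiquitin labeled on lysines may still bind and be displaced by unlabeled protein. She must therefore finish with tryptic digestion and tandem mass spectrometry, searching cysteine, lysines and the amino terminus for intact and hydrolyzed adducts. Only the cysteine should be modified.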